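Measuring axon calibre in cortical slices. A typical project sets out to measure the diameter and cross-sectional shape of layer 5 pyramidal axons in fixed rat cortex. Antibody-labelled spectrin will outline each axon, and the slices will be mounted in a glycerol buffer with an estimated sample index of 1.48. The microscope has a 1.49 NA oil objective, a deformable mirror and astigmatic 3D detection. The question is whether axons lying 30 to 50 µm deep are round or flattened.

The height of a cross-section is only as good as its z coordinates. It is tempting to correct aberrations and reuse the astigmatism that worked at the coverslip, since the indices nearly match. Deep in this tissue, however, that setting loses z encoding. Spots become rounder and adjacent planes cannot be stitched, even when the axon looks sharp from above. The likely cause is higher-order spherical aberration left after correction.

Recalibration does not solve this. Axial error is approximately the uncertainty in the x–y width difference divided by its slope against z, and remeasuring a shallow slope makes it no steeper.

Instead, retain the adaptive correction and increase the astigmatism with depth. Simulate the point spread function at each imaging depth for the objective and medium in use. Vary the amplitude until the curve of width difference against z matches the one near the coverslip, and apply that amplitude when recording the plane. In this preparation, the approach works down to 50 µm. Stitch the resulting planes, then measure diameter and shape in sections perpendicular to each axon.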